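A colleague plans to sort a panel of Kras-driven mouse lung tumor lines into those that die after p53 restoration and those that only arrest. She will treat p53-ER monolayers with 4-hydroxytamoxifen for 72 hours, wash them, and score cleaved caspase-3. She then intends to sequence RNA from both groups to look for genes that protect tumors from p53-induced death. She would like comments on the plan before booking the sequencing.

The gene list depends on the group labels, and washed monolayers alone could mislabel lines. In this model, p53 slows proliferation on plastic and in Matrigel, but apoptosis at 72 hours can be evident only in the gel. She could end up seeking protective genes in cells that p53 can kill. She should classify the lines as follows.

1. Grow each line on plastic and embedded in a 3:2 mixture of Matrigel and DMEM/F12.
2. Add 100 nM 4-hydroxytamoxifen or vehicle. Treat cells without p53-ER in both formats, and resolve toxicity first if they die.
3. At 72 hours, stain with calcein AM and ethidium homodimer, comparing the dead fraction with vehicle within each format.
4. Confirm apoptosis in parallel gels. One workable method is an hour in 2% paraformaldehyde, an hour in 1% glutaraldehyde, and overnight staining for cleaved caspase-3 at 1:200.
5. At 24, 48 and 72 hours, score caspase-positive cells against vehicle in gels, washed monolayers, and monolayers plus all floating cells, including those from medium changes.
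6. Where nothing rises, verify p21 induction and test the stain on known apoptotic cells before assigning a label.

Is adding Matrigel sure to give the right labels? No. Results differ between labs, which is why she needs step 5. It is also unsettled whether the gel permits death or retains dying cells, and that step tests only whether lost cells account for a gap. Nor does the gel always predict tumor behavior. A claim about tumors needs TUNEL staining 24 hours after p53 restoration, with high-grade lesions scored separately.

If washed monolayers match the gels' rise, she can classify on plastic. If matching requires floating cells, she must always include them, and if a gap remains, she should use both formats. She should book the sequencing once the labels rest on that comparison.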